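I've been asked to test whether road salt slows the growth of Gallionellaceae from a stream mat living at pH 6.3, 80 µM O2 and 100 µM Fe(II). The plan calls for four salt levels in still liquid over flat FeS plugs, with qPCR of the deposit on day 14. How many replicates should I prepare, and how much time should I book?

Replication depends on how well the controls grow, and I'm sampling material that has dropped to one end of a gradient. Wherever settling takes cells into a shortage, that shortage can limit every treatment alike.

Here the oxides, probably with the cells aboard, land on FeS where there is hardly any oxygen. Stunted controls could shrink the salt effect, and I might call salt harmless. Extra tubes wouldn't remove that bias.

I'll first rebuild the tubes with an FeS-free shelf: a 0.5% agarose base, partly covered by 0.5–0.8 mL of FeS gel set at 45°, under 4 mL of medium with the stream's major ions and an air headspace. I'll book two weeks to confirm stream O2 and Fe(II) at the shelf in blanks, two for a pilot, and two for the test. The scatter among the pilot's shelf harvests will set the replicate number.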